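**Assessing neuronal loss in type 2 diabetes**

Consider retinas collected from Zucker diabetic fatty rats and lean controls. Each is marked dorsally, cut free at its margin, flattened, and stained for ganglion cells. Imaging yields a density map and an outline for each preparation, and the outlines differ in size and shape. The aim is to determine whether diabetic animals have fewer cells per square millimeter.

Compare only the anatomy that every preparation retains. Dissection removes varying amounts of the sparsely populated periphery, possibly more in diabetes. Even flawless counting then overstates whole-mount density and understates cell number.

Orient the maps dorsally and close the relief cuts by removing their gaps from successive rings around the optic disc. Align all maps from both groups at the disc, and average each over their common overlap, giving one value per animal. Present these values with the whole-mount figures, remembering that they reveal nothing about tissue outside the overlap.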